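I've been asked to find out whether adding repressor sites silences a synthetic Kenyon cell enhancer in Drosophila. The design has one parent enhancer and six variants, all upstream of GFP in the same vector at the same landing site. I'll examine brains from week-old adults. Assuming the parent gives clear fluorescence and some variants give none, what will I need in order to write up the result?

The routine would be to compare each variant with the parent and call darkness silencing, but that takes normal Kenyon cells for granted. Dark lines with synthetic enhancers like mine can also lack Dachshund, despite sharing a landing site with working lines. Since darkness is the result I'm hoping for, I could easily accept it too soon.

I'll stain the variants, parent and landing-site stock together for GFP, Dachshund, nuclei and Fas2, and take stacks through the entire clusters. Any brain without Dachshund in its other neurons means repeating the stain.

With normal cells and marker, I can write, "The variant had no detectable activity in week-old Kenyon cells."

With both signals missing just in that region, I can safely write, "Neither GFP nor Dachshund was detectable in the Kenyon cell region." Writing "the sites silenced the enhancer" would overreach. So would "the construct killed the cells", since weak marker expression or detection remains a candidate explanation.

I'll list any such variant as inconclusive, try an outcrossed version, and base the silencing claim only on lines whose Kenyon cells I can see.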